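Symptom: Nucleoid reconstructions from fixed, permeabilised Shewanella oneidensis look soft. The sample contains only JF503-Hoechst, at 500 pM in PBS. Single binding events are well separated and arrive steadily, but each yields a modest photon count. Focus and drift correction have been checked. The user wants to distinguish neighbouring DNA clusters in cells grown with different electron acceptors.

Remedy: Replace PBS with freshly made 100 mM Tris, 100 mM cysteamine and 10 mM NaCl, setting pH 8.0 last. Adding more probe would only crowd the spots, whereas this buffer can brighten each one and cut localisation error by roughly a third. Do not omit the thiol for fear of dark states, because event lengths generally change little. Support is limited to fixed E. coli, so image the same cells identically in both solutions, washing three times between them. Confirm higher photon counts, better precision before merging and comparable event lengths.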